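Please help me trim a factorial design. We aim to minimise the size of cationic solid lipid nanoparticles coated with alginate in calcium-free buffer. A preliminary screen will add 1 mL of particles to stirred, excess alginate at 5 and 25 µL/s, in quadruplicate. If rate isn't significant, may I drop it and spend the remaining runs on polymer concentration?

Calcium-induced gelling is the familiar nuisance with alginate, but your buffer excludes it. My concern is that both levels of your factor stretch out a charge reversal. When converted and unconverted particles mingle, they can aggregate, and a significance test cannot see damage common to both levels.

Over either 200 or 40 seconds, alginate-coated particles may bind the cationic ones still entering. You could then discard an influential factor and optimise among oversized products. Polymer-coated liposomes can give this false flatness, probably through such binding, which is reason to check your particles too.

Move the upper level to about 250 µL/s and add a single-shot injection, both into excess alginate stirred at around 1000 rpm. Analyse size and polydispersity relative to uncoated particles, and drop rate only if the shot also offers no advantage. Otherwise, fix it at the best reproducible setting. Then, if aggregation persists, place your alginate levels below as well as above the present one, because insufficient polymer causes clumping while a surplus may also increase size.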